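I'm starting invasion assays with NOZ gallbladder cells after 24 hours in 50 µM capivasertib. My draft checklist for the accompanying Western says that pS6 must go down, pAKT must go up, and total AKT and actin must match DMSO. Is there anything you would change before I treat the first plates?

Yes, remove the requirement that total AKT match DMSO. This exposure can lower AKT protein, so your checklist could fail plates in which the drug worked. Write instead: "Pass when pS6/actin is reduced against matched DMSO, confirmed by pPRAS40, with even actin. Lower total AKT is acceptable but not required."

Run about three independent pilots first, and fix a cutoff that separates treated samples from variation among DMSO replicates. Your predicted pAKT rise is likely with capivasertib, but the direction can vary between settings, so confirm it in those pilots using pAKT/actin.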